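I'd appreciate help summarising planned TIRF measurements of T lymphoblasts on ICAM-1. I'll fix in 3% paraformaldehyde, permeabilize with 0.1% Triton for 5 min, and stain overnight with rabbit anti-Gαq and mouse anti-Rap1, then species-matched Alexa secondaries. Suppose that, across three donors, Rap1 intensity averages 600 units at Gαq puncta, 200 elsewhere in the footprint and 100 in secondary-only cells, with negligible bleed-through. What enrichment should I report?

The secondary-only value estimates the signal from camera offset, autofluorescence and nonspecific secondary binding. It contributes to both measured regions and should be subtracted from each, provided the acquisition settings match. This leaves 500 units at Gαq puncta and 100 units elsewhere in the footprint. The uncorrected ratio of three would understate the contrast.

One concern is that poor staining or extraction by Triton could make Rap1 appear scarce at the contact membrane. Outright staining failure does not fit a signal six times background at puncta and twice background elsewhere. Uniform loss would cancel in the corrected ratio. Only preferential loss outside the puncta would inflate it, and erasing the enrichment would require those regions to retain just a fifth as much of their Rap1 as the puncta do. Some differential extraction of a lipid-anchored protein is possible, but that much is unlikely after paraformaldehyde fixation and brief, mild permeabilisation.

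TIRF also favours material near the glass, so close contacts can look bright in both channels. With a typical penetration depth of roughly 100 nm, a fivefold difference from height alone would require the rest of the footprint to lie about 160 nm farther away. That is unlikely across a well-spread contact, although smaller height differences or local vesicles could contribute. A membrane marker would be needed to claim enrichment per unit of membrane.

The value to report is a fivefold enrichment of background-corrected Rap1 fluorescence at Gαq puncta relative to the rest of the footprint, calculated as (600 − 100)/(200 − 100). The ratio should be calculated for each donor and presented with its spread across the three. It describes co-enrichment at optical resolution in fixed cells, without establishing direct binding.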